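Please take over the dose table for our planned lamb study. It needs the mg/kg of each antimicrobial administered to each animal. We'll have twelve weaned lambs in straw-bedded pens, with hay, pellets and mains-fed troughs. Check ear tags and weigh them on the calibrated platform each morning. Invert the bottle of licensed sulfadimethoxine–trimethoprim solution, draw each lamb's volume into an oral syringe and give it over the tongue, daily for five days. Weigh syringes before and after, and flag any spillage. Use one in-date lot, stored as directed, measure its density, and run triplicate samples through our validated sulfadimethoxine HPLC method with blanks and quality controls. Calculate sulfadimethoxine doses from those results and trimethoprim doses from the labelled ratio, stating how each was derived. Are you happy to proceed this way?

Calculating trimethoprim from a sulfadimethoxine assay assumes that the two drugs stay in their labelled proportion between bottle and mouth, so I looked for anything that could separate them. Settling would be a concern in a suspension, but this is a licensed solution, inverted before use. Trimethoprim can precipitate when some formulations are diluted or their pH shifts, but yours goes directly from the bottle into the lamb. It never enters the troughs, so the mains water and plumbing cannot alter the dose. One in-date lot, correctly stored, also leaves little room for selective degradation.

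The syringe barrel and plunger seal could absorb a little drug, but brief contact with a concentrated solution should make that loss negligible. Liquid left in the tip is accounted for by weighing before and after, and the measured density converts delivered mass to volume. Saliva on the nozzle could add slightly to the final weight, though that should be small beside the dose. Dribbling is more likely to matter, and you already flag spillage. Morning weights will vary with gut fill, but they remain the appropriate live weights for each day's calculation.

Weaned lambs have functioning rumens, where trimethoprim can be degraded, and rapid liver metabolism further limits how much reaches the circulation. Feed may bind some drug, and soiled straw could return small amounts of excreted material. These would matter for interpreting blood concentrations or efficacy, but they do not change the amount administered, which is what this table records. The remaining uncertainty is the manufacturing tolerance on the ratio, roughly several percent, and stating the derivation makes clear that trimethoprim was inferred.

Yes, I am happy to proceed as planned. I will divide delivered mass by density, multiply by the assayed concentration and divide by that morning's body weight, then apply the labelled ratio for trimethoprim. I am confident that the risk of materially misstating either administered dose is low.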